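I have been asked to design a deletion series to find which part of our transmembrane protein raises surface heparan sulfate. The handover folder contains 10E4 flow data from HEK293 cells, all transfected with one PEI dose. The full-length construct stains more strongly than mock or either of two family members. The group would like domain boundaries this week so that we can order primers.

First I need to know what I would be mapping. PEI itself promotes proteoglycan uptake, and a protein that resists this could beat every dose-matched control without raising resting heparan sulfate. My deletions would then locate a domain that counters the reagent.

I'll rerun the existing constructs with PEI and Lipofectamine, checking for similar expression and confirming that the lipid mock stains like untreated cells. A rise above untreated cells with both reagents justifies the primers. Recovery toward that level with PEI alone points to protection, and the project needs a different question.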